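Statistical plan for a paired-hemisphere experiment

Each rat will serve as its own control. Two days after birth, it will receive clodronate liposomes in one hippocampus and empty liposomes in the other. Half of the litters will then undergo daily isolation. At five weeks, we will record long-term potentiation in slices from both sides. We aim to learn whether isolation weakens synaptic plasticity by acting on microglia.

Pairing removes variation between animals, but it leaves no untreated tissue. The reference hippocampus is punctured and exposed to liposomes that can change neonatal microglia. Weak potentiation on that side alone could thus reflect isolation combined with the injection, with clodronate blocking their joint effect.

Both rearing conditions will therefore also include rats given saline on both sides and rats never anesthetized or injected as pups. These must be separate animals, because anesthesia affects the whole pup and liposomes may spread.

We will compute isolated minus normally reared potentiation for every treatment and sex, using a mixed model with animal nested in litter. Interaction contrasts and their confidence intervals will compare that effect for saline versus uninjected (procedure), empty liposomes versus saline (vehicle), and clodronate versus empty liposomes (depletion). We will credit microglia with an effect of isolation alone only if the three controls show similar losses and clodronate lessens the loss.

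A combined effect is plausible but unestablished. As a direct check on the vehicle, we will compare the unbranched share of microglia one day after saline or empty liposomes.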